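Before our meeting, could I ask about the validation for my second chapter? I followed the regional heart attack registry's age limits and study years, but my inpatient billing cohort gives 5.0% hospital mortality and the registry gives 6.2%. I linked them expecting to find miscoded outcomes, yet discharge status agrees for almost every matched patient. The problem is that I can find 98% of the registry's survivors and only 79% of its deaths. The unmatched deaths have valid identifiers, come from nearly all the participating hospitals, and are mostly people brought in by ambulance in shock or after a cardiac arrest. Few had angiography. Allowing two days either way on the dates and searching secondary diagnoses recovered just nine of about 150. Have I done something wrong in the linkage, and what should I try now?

Your linkage is probably fine. Most likely these patients died in the emergency department before formal admission, so the registry counted them but no inpatient bill exists. Some systems bill such deaths as outpatient visits, so check your local rule. That fits the shock, arrests and lack of angiography. It also explains the gap, since keeping 79% of deaths and 98% of survivors turns 6.2% into about 5.1%.

I'd check in this order:

1. Tabulate the registry's place of death and time from arrival to death for matched and unmatched deaths. I'd expect the unmatched to cluster within hours.
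2. Search emergency and outpatient claims by identifier and date, without diagnosis restrictions. Finding them there with no admission confirms it.
3. Search the raw inpatient file the same way. Any you find were probably coded only as arrest or shock, or removed by a rule excluding same-day stays, which you can revise.
4. If those files aren't available, ask two or three hospitals to review 20 to 30 cases in total.

If it's confirmed, restrict the registry to formally admitted patients for your main validation and report the full comparison alongside it. If the thesis concerns everyone presenting with an infarction, add emergency deaths with infarction as the first-listed diagnosis to your numerator and denominator. Without emergency data, you can compare the sources after excluding all same-day stays, deaths and survivors alike, from both. The rates should move closer, although both will understate mortality.

Bring the timing table to the meeting. That billing records outcomes accurately but misses a fifth of deaths is a useful finding for the chapter.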